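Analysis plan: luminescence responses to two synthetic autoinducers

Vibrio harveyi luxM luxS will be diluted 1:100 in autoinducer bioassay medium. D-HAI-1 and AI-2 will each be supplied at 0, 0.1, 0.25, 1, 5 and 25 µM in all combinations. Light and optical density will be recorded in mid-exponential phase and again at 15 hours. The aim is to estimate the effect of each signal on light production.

Ranking signals by their solo responses is customary, but it overlooks unoccupied receptors that keep the shared relay phosphorylated. We will instead interpret each reading by all the signals then present.

With R defined as blank-corrected light/OD, we expect early HAI-1 alone to reach about 0.1% of equimolar AI-2, yet roughly double low-dose AI-2 responses. Synergy requires R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

Late readings will be analyzed separately because endogenous CAI-1 may contribute. Since evidence across laboratories is mixed, we will check this using a triple synthase mutant with and without CAI-1.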